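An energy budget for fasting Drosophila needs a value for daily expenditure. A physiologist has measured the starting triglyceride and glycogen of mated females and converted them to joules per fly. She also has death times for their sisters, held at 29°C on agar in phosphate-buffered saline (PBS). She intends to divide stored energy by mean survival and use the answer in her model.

Let E₀ be starting energy and r average daily expenditure. At death on day T, the remainder is E = E₀ − rT. Therefore:

r = (E₀ − E)/T.

Her ratio assumes E = 0. However, flies on PBS can die before their stores require it, potentially days early, so E₀/T overstates expenditure by E/T.

She therefore needs to measure E and use a medium that postpones premature death. The mineral base of the defined holidic diet extends survival, at best to about ten days at 29°C.

Per litre, autoclave 20 g agar in water and cool to 60°C. Add sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃), then separate stocks supplying 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Verify these against the published formula.

Evidence is limited, so run PBS, water agar and a pH-matched, acetate-free base alongside. The last also removes acetate's calories from the budget. Assay both stores near death to obtain E, and calculate r for each medium.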